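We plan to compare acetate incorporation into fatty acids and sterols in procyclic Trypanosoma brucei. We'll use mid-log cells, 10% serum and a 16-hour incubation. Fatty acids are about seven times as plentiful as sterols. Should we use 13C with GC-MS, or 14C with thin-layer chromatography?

Enrichment is an average over a whole pool, and averages understate whatever is confined to a few members. A fracture calculator that groups everyone with a previous break likewise understates the risk for those with several.

Your few members are newly built fatty acids, surrounded by existing and scavenged ones. GC-MS would therefore suggest that acetate goes only to sterols.

Choose 14C. The two classes receive similar amounts, but overnight 13C enriches endogenous sterols while total fatty acids stay at background, probably because there is so much to dilute it. Use 10 µCi of [1-14C]acetate in 5 ml at 4 mM acetate, with 10^8 cells. Transesterify half the lipid extract for fatty acids, keep half untreated for sterols, count the separated bands, and convert to nmol using the medium's specific activity.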